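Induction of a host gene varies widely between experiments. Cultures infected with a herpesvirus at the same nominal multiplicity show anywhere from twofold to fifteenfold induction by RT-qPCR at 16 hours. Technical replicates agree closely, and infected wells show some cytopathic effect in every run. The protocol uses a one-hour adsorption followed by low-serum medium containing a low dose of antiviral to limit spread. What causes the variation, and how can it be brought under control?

The likeliest cause is the low-dose antiviral. If it is acyclovir, PAA or foscarnet, it inhibits viral DNA replication and late gene expression in the initially infected cells too. At a partially inhibitory dose, small differences in drug potency or viral input can produce large differences in the host response. Fewer genomes also yield less viral RNA overall, so even a response that does not require replication itself may be affected. Cytopathic effect can occur without replication, so it does not show that the infections were equivalent.

Compare no drug, the current dose and a fully inhibitory dose in one experiment, with matched mocks. Measure the host transcript alongside viral genomes at 2 and 16 hours. If induction tracks genome amplification, omit the drug and infect at an MOI of 5 to 10, which makes spread largely irrelevant. Testing a true late viral transcript in existing cDNA may give the answer sooner.

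If variation persists without the drug, check these next:

- The effective MOI may vary. Use single-use aliquots of one titred stock, count cells on the day and stain for an immediate-early protein.
- Cell density and the serum change may shift the baseline. Standardise both and compare mock Cts across runs, since a barely expressed gene gives unstable fold changes.
- Host shutoff may deplete the reference transcript. Inspect its raw Cts at equal RNA input, and use 18S rRNA if they rise with infection.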